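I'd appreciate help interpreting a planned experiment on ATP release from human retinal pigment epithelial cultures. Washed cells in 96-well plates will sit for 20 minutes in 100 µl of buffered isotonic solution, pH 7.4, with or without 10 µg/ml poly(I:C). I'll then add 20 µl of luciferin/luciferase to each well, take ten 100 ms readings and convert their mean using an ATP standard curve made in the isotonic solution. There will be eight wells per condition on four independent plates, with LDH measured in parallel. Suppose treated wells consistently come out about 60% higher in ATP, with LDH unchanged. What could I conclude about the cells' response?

My first thought is that the treated wells contain poly(I:C) while the standards do not, so any direct effect on the light reaction would be counted as ATP. To explain this result, though, it would have to raise light output by about 60%. At 10 µg/ml, it amounts to roughly 30 µM of nucleotide residues, too little to shift buffered pH or appreciably deplete millimolar magnesium. It is not a luciferase substrate, it isn't made from adenine nucleotides, and any interference from a polyanion would more likely dim the reaction. I think this explanation is unlikely, and a cell-free blank and ATP standard containing poly(I:C) would easily confirm that.

Then I consider ATP escaping through handling or damage. Washing and adding reagent can both provoke release, but the two groups experience them equally. LDH is an imperfect safeguard, since a very small number of ruptured cells can supply substantial ATP without noticeably changing it. Still, poly(I:C) would have to cause that extra rupture consistently within 20 minutes, whereas its toxicity without transfection generally takes hours, if it occurs at all. Together with unchanged LDH, that makes lysis a poor explanation.

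Finally, the reading reflects release minus breakdown, so slower breakdown could also raise it. That would require substantial inhibition of the cells' ectonucleotidases, and I see little reason to expect it from this concentration of double-stranded RNA.

I would conclude that poly(I:C) raises extracellular ATP by about 60% at 20 minutes, most likely by stimulating release from intact cells. The figure describes ATP accumulated in the bath rather than the release rate, and attributing it to TLR3 or a particular release route would take inhibition or knockdown experiments.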